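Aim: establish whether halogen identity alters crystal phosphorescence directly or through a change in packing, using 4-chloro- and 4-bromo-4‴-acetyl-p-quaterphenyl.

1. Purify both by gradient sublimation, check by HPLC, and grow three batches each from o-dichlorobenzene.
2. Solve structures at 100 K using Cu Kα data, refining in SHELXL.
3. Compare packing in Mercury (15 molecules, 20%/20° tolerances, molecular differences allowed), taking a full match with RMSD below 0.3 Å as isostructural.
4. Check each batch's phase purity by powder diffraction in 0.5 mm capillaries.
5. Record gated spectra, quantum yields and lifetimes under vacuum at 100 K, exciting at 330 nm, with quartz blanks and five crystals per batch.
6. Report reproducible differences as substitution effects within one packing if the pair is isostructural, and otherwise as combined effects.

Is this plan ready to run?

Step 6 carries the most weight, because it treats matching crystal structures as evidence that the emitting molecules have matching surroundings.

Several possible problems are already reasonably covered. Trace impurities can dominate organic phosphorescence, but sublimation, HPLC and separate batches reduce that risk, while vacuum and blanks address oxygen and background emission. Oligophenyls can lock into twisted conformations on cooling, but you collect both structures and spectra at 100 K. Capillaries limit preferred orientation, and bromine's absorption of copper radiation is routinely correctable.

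The harder question is how far the cluster in step 3 reaches. Quaterphenyls are long rods that tend to pack side by side, so 15 neighbouring molecules can all belong to one double layer. Two crystals could match completely while stacking those layers differently, changing the halogen and carbonyl contacts that can influence phosphorescence.

Your controls would not flag this. RMSD describes only the matched molecules, so tightening it adds nothing about the next layer. Each powder pattern is checked against its own structure, and two different packings can both be pure. Replicate crystals would simply reproduce the stacking effect, while blanks address only background light. You could therefore report a packing difference as direct substitution.

I would run the plan with a 30-molecule overlay at 20%/20°, enlarged further if it does not visibly extend beyond a double layer. Require every molecule to match before calling the pair isostructural. If only the layer matches, report combined effects.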